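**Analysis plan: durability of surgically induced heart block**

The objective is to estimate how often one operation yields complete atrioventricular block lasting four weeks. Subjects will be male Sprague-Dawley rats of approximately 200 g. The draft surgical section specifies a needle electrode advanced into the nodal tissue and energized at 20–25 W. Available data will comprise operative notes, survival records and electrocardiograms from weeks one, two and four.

The surgical section will be amended before enrollment. In this population, embedded needles at that power often adhere and cause fatal hemorrhage, a loss that analyzing only survivors would conceal. Surgeons will instead hold a polished, blunt 0.8 mm tip against the surface between the aortic root and its adjacent fat pad, clear of the vessel, and coagulate at 25 W for 3 seconds.

The primary outcome will be the number alive with block at four weeks divided by the number operated on. Block will mean P waves dissociated from a slow, regular ventricular rhythm on a five-minute recording. Bleeding deaths in the first hour will be reported over the same denominator, with other deaths listed separately. Planning will assume that most rats achieve lasting block and about a tenth die.

A reviewer asks, "Can we count on the blunt tip working for us?" No, it is not guaranteed. It works in these rats, but laboratories differ, and some do well with needles. We will run a small approved pilot, opening enrollment if both outcomes are acceptable and revising the tip or power otherwise.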